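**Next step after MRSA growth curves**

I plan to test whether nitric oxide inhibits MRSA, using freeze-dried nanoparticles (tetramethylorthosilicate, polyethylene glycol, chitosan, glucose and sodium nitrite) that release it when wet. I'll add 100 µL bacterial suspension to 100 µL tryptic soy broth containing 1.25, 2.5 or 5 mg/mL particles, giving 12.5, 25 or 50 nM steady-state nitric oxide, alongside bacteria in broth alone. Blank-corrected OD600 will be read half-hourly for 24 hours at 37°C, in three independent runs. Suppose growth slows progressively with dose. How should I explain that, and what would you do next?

Each increase in nitric oxide here comes with an equal increase in particles, and broth alone controls for neither separately. Could the carrier be responsible? Chitosan is itself antibacterial, including against staphylococci. It is less active near neutral pH and may be partly buried in the silica, but you are adding milligrams of particles per millilitre, and growing bacteria acidify the broth. Meanwhile, 12.5 to 50 nM nitric oxide is modest for an organism with good defences against it. A carrier effect is therefore plausible, and it would also grow with dose. Blank correction removes particle turbidity but cannot separate these causes.

Prepare identical particles without sodium nitrite and run them alongside the active particles at all three concentrations, each with its own cell-free blank. Compare lag time and growth rate, and confirm with colony counts. Extra inhibition by active particles would support a role for nitric oxide, especially if a scavenger such as carboxy-PTIO reverses it.

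For now, report that the formulation inhibits MRSA dose-dependently, and run the nitrite-free control before crediting nitric oxide.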